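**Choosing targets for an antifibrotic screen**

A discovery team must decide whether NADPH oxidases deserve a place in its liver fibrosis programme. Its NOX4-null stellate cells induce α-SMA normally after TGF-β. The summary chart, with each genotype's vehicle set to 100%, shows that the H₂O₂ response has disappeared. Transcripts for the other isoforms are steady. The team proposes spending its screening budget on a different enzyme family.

Setting each vehicle to 100% erases any difference in baseline. NOX4-null cells can make more resting H₂O₂ through NOX1, whose expression holds steady while the shared subunit p22phox climbs. Dropping the family could thus discard a valid pair of targets.

Before allocating funds, compare all four groups as H₂O₂ per mg protein per hour, immunoblot p22phox and the other partners, and add NOX1 siRNA to the knockout. If peroxide and α-SMA induction both drop, keep oxidases under consideration. Published evidence is mixed, so verify this in the screening line.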